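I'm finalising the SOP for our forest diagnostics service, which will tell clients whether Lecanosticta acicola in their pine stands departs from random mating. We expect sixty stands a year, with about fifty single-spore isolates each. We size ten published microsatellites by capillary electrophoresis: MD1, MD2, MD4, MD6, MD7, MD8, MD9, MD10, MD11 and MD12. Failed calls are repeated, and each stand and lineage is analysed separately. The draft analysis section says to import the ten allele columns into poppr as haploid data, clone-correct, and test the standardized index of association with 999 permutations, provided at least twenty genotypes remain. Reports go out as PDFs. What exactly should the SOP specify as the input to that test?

Ten columns give us 45 marker pairs, and the standardized index is roughly their average correlation in whether isolates match. With thirty to fifty genotypes, we might expect permutation noise of around 0.01. If just two markers reported the same stretch of DNA, that pair could contribute about one part in 45, or 0.02, and more if several others were nearly invariant. One redundant pair could therefore make a randomly mating stand look significant. At a 5% threshold, sixty randomly mating stands would give about three false alarms a year, whereas a panel defect would bias every stand where that pair varied.

Most other sources of association are already handled. Single-spore isolates justify haploid coding, repeating failed calls limits missing data, and separating stands and lineages removes the obvious mixtures. Clone correction stops repeated asexual copies from dominating. Twenty genotypes gives modest power, but is a reasonable floor for a test of departure.

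None of those steps makes the columns independent, which is what the permutations assume. Ten published names identify ten primer pairs, without establishing that their products are separate, freely recombining loci. Overlapping or closely linked markers work well enough for recognising clones, yet stay associated despite sex. We can't tell from the names whether this panel contains such a pair, but locating the primers in a genome assembly is a few hours' work, done once. Dropping correlated markers stand by stand would erase the very signal we want, so the choice must rest on physical position.

We should specify clone-corrected haploid genotypes, per stand and lineage, with one column per physically independent locus. Redundancy among these ten is an unconfirmed risk, but large enough to change reports. Before issuing the SOP, map all ten primer pairs to the L. acicola genome, keep only the most informative marker from any overlapping or closely linked group, and name that fixed list as the input.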